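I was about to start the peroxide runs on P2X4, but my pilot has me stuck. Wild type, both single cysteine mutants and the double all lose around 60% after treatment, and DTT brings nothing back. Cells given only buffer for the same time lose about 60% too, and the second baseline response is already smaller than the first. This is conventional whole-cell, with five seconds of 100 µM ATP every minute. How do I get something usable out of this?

You're seeing P2X4 rundown, so the pilot hasn't tested your cysteines yet. Conventional whole-cell washes out cytosolic support for the channel, and five seconds of 100 µM ATP every minute leaves too little time to recover from desensitization.

I'd switch to perforated patch, using about 200 µg/mL amphotericin B, made fresh every couple of hours and kept dark. Fill the tip with clean solution and allow 10 to 20 minutes for access to settle. A sudden drop in access resistance usually means you've broken in. Shorten ATP to one second or less, every three minutes, and try 5 to 10 µM, which also reveals shifts in sensitivity better.

Work this out on wild type with buffer alone, aiming for three baseline responses within 10% and little loss over the full protocol. Then interleave peroxide and buffer cells. Try DTT first on the double, too, since the bond may already have formed.

If perforation is troublesome, try whole-cell with 2 to 4 mM MgATP in the pipette to support phosphoinositides, though it may only slow the loss. The surest fallback is to treat intact cells with buffer, peroxide, or peroxide followed by DTT, then compare first-response current densities. Allow 10 to 15 cells per group from matched transfections, because expression varies.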